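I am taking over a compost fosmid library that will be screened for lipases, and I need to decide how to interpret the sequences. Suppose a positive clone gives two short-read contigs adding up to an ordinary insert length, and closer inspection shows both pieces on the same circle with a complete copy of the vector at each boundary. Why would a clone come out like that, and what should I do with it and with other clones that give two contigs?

That would be one circle carrying two separate inserts. The arrangement is established for cow rumen DNA in pEPIFOS-5, where the contigs can total a little over 30 kb and pass for one insert with a gap. Its frequency is unknown, and I have no grounds to consider a compost library safe.

As for why, ligation may build the double circle, with short-read assembly and vector removal then hiding it, but that explanation has not been tested. Two fosmids might instead have fused inside the cell. Seeing the finished circle would not tell me which happened, and my job is the same in both cases. I must avoid linking genes that need not be neighbours or even come from one organism.

First, I will sequence each clone with unjoinable contigs using long reads and assemble its full circle with the vector retained. This is the essential step. I will look for individual reads that start in one insert, cover a whole backbone and finish in the other.

Next, I will confirm the assembly with a digest that cuts the inserts and leaves the vector intact. Cutting inside the vector can give matching fragments from a double circle and two separate fosmids.

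While those reads are pending, I can count contig ends adjoining vector in short-read data from a restreaked colony, before any vector removal. A known single-insert control should give two. Four means I treat the contigs as unlinked, though the count cannot say whether they occupy one circle or two. One junction per contig, with good coverage at all four ends, makes an interrupted insert likely, and I will confirm that by sequencing a PCR product across the gap.

Unresolved clones will be recorded as having unknown linkage, and those joined without vector as single inserts. For the clone supposed here, I will annotate and classify the two inserts independently, then subclone them to find which supplies the lipase activity.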